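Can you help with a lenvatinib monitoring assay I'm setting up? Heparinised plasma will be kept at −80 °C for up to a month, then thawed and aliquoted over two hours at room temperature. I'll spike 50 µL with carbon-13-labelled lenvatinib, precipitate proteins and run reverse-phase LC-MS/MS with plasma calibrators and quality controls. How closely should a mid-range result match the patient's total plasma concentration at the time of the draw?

If a patient's result were wrong while your calibrators and QCs passed, the likeliest explanation would be something that happened before the internal standard went in, or something present only in patient plasma. Once mixed in, carbon-13 lenvatinib follows the drug through precipitation and co-elutes with it, correcting well for recovery and ion suppression. Precipitation also releases the protein-bound drug, so you measure the total.

The first candidate is loss during storage or the two hours on the bench, which the internal standard cannot correct and freshly prepared QCs would miss. Losing 15% in two hours would require a half-life of only about eight or nine hours. Lenvatinib is much more stable than that in plasma. It has no labile ester or thiol, and its amide and urea groups resist hydrolysis under these conditions. A month at −80 °C and one thaw should likewise cost very little.

The second is a metabolite reverting to parent, since spiked QCs contain no metabolites. Lenvatinib does form an N-oxide, and such compounds can be reduced during handling or lose oxygen in the ion source. However, unchanged drug dominates in plasma. A 15% bias would need a substantial metabolite pool converting almost completely, and source conversion would matter only if the two also co-eluted. That is unlikely here.

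I would expect a mid-range result to match the total plasma concentration at the draw closely, typically within roughly 5 to 10% and inside the usual 15% acceptance limit once the method is validated. Your storage and handling should add no meaningful bias, and you can proceed as planned without a stabiliser or special cold handling.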